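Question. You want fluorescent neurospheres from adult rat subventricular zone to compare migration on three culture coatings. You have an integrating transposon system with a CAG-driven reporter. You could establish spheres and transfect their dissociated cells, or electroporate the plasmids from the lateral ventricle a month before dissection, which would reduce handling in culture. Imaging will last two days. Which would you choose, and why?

Model answer. The second method delivers a label to intact, mixed tissue and relies on its reaching one rare cell type. A tool that looks effective overall can omit a subtype, which then goes on functioning unseen. In the mouse cochlea, the standard Myo7a promoter drives strong expression in inner hair cells but almost none in basal outer ones, which probably start the gene's transcript elsewhere.

Here the filter would be access. A bright ventricular wall could give the same false reassurance as bright inner hair cells, while unlabelled stem cells produce all the spheres, wasting the rats and the month.

In adult mice, ventricular electroporation mostly labels the ependymal layer and yields essentially no labelled spheres, with CAG or GFAP promoters, even after eight weeks. Fluorescent clusters stall at 5–10 cells and disappear. Marking the mouse lineage in vivo calls for tamoxifen-induced GFAP-CreERT2. In rats the failure is a suspicion, which a pilot of about three animals, scoring full-sized spheres, could test. However, this question concerns only behaviour in culture, so I would transfect sphere cells directly, pick fluorescent spheres above a preset size, and confirm that they survive passaging before plating them on the coatings.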